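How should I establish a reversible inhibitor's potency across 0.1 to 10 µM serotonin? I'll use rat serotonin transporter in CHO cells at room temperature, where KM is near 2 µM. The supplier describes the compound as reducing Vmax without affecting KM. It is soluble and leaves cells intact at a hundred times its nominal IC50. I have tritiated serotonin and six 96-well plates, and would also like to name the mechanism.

A reduced Vmax makes most people suspect toxicity, but your cells tolerate far more compound than half-inhibition requires.

What catches my eye is that your range runs from almost no turnover to almost full turnover. Any protein working through a cycle changes its mix of shapes over such a range, because molecules queue at the bottleneck. An inhibitor with unequal affinities for those shapes will have different potencies at the two ends.

For this transporter, the bottleneck is the potassium-bound return, so the queue faces the cytoplasm. An inward-preferring compound can be around threefold stronger at 10 µM than at 0.1 µM. The accompanying dip in KM is easily overlooked, since confidence intervals under inhibition can span fivefold. Trust the description, titrate only at low serotonin, and you could understate potency at the top of your range.

"Lower Vmax, same KM" therefore doesn't show that one IC50 will do. Give two plates each to 0.1, 2 and 10 µM serotonin and collect full inhibition curves in parallel, with equal preincubation and linear uptake. Divide the low-serotonin IC50 by the high-serotonin one. A narrow confidence interval around 1 supports pure noncompetitive inhibition, a ratio near 20 indicates uncompetitive inhibition, and something between suggests mixed binding. For the rest of your range, fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, where θ = [S]/(KM + [S]), and report Kic and Kiu as the apparent constants for resting and saturated transporter.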